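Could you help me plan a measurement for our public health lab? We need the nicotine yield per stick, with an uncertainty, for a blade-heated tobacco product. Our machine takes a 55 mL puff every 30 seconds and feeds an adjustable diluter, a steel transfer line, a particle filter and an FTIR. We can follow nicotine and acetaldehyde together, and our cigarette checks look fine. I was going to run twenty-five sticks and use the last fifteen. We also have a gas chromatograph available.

Build your result from the first sticks on a clean path. Heated-tobacco condensate can collect in the line and filter, where it appears to absorb nicotine and let it go slowly. Your last fifteen could agree nicely while all reading low, and cigarette checks cannot exclude that.

1. Begin every run with a short, clean line and a fresh filter.

2. Set dilution high enough to keep sample flow steady, and monitor that flow. A few hundredfold is worth trying, but nicotine's tail can disappear near the quantification limit, around 1 ppm.

3. Run a pilot of at least ten sticks. Plot each stick's yield and its lag, meaning nicotine peak time minus acetaldehyde peak time. Also measure several first sticks, cleaning before each.

4. Obtain yields from Y = Q × ∫(C − background) dt. Q is total diluted flow and C is diluted mass concentration, expressed at the same temperature and pressure. Integrate the whole tail. An estimate from peak concentration is only an upper limit.

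5. Choose the run length, which matters most. Retain sticks from number one, ending before lag rises or yield falls. Three or four is a starting guess. A sensible but unvalidated cutoff is a lag increase above one measurement interval, or a yield loss above twice the standard deviation of your first sticks.

6. Perform several runs of that length, cleaning between them. Average within each, then report the mean and standard deviation across runs, with your cutoff.

7. Confirm that cleaning restores signal and timing, and take air-only puffs to look for carryover. Compare with direct pad collection on your chromatograph, since even a new filter can remove nicotine carried in droplets.

The evidence for this drift is narrow and qualitative, so let your pilot establish its size. If timing and recovery stay stable, longer runs are fine. Heating the entire path might help, but you would need to verify it.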